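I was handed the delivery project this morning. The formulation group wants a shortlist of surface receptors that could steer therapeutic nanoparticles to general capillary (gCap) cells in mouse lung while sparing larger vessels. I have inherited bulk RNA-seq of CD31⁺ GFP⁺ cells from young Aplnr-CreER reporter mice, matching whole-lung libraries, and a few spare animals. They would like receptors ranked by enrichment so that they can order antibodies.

Before ranking anything, I need to know whose RNA this is. The driver mostly marks gCap cells, but a few percent of its labeled cells line arteries and veins, exactly the vessels we want to spare. Sections may undercount the smallest branches, and I have no purity figure for the sort. A venous receptor could easily look enriched over whole lung. Checking Gpihbp1 won't help me, since labeled venules carry it as well.

So I'll mark the old libraries as gCap-enriched and use the spare mice to try CD157 exclusion followed by Kit-high selection. I'll draw boundaries from fluorescence-minus-one controls and save the parent and discarded fractions. Neither antibody is proven for this job, so I'll trust the gate only if Slc6a2, Amigo2 and Gja5 fall while Aplnr holds up.

Receptors that follow the venous or arterial markers into the discarded fractions come off my list. I'll rank the rest and stain sections for the leaders, because a true gCap receptor could still be present in larger vessels.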